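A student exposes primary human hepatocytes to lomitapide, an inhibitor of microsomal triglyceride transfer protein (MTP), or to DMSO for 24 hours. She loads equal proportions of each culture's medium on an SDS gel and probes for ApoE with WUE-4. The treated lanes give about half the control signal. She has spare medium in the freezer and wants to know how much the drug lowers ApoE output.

**1. Why can she not yet report that output has halved?**

MTP inhibition can increase ApoE sialylation in these cells, and sialylated ApoE gives less WUE-4 signal despite denaturation. Fainter lanes could therefore contain just as much protein. So far, she has shown only reduced immunoreactivity.

**2. What should she do with the spare medium?**

She should incubate matched aliquots from both groups with and without neuraminidase, trying one hour at 37°C before adding SDS. Each pair goes on one gel, within the linear range, alongside an enzyme-only lane. Digestion is complete when the upper bands collapse and additional enzyme adds no signal. Summing the bands, she calculates G = digested / mock for each sample. Evidence for this bias is narrow, so she cannot borrow someone else's G.

**3. Suppose G were 2.25 with lomitapide and 1.25 with DMSO. What would follow?**

The corrected ratio would be 0.5 × 2.25 / 1.25 = 0.9. Most of the apparent drop would reflect detection. Any remainder would need independent confirmation and could involve release, reuptake or degradation.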